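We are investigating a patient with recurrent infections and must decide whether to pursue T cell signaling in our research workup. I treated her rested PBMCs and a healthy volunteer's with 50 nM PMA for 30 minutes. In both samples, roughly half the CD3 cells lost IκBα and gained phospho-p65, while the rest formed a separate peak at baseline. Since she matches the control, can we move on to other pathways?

Most people would accept the match and attribute the resting peak to leaving out ionomycin. That reasoning comes from cytokine assays. Early NF-κB signaling can be driven through protein kinase C alone, and healthy T cells should respond almost without exception to your treatment. Your control has therefore not behaved as expected, and the comparison cannot yet clear your patient.

First, repeat with healthy cells and a fresh PMA aliquot. Mix thoroughly, incubate for 30 minutes in a 37°C water bath, and stop with ten volumes of fixative for 10 minutes at 37°C. Include vehicle and 100 ng/mL ultrapure LPS tubes.

Next, confirm that the entire T and B cell peaks move toward lower IκBα and higher phospho-p65 with PMA. Some overlap with vehicle is acceptable, but a large stationary subset needs explaining. Monocytes need only respond to LPS, as PMA does not shift them robustly.

Then retest the patient alongside several healthy volunteers. The normal pattern is based on limited donor evidence and is not a diagnostic reference range.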